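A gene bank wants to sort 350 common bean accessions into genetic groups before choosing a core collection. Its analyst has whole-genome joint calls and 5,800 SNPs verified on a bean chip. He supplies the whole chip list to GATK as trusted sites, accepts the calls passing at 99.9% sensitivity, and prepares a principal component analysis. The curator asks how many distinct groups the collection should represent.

**1. What should be examined before anyone counts groups?**

The analyst should examine the chip markers' annotations in his own callset. A verified SNP can still have ambiguous mapping or strand bias in sequencing reads. Recalibration learns from those records, and the 99.9% setting forces its cutoff low enough to keep nearly all of them. Many false SNPs can then pass and blur the boundaries between groups.

**2. How should he prepare the SNPs instead?**

He should take the chip positions from the raw calls and remove records with QD < 2, FS > 60, MQ < 40 or SOR > 3. He then reruns VariantRecalibrator on the full raw callset, with only the passing markers as training and truth, and repeats the principal component analysis. Evidence for the benefit is indirect, so he should compare the groups with those from strictly filtered, high-coverage samples.

**3. Could he simply add clean training sites and keep the original truth list?**

No, because the tranche is defined by the truth list. It allows only about six of 5,800 markers to fail, so any further bad ones still hold the cutoff down.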